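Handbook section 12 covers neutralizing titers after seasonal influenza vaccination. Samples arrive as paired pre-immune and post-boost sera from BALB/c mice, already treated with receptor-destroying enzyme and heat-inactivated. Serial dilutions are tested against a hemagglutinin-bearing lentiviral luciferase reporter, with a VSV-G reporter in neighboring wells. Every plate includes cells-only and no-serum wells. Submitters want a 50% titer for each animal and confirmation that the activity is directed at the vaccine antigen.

Use VSV-G as usual. It becomes a doubtful control with ferret sera, which can inhibit it nonspecifically despite heat and enzyme treatment, and for which the RdPro envelope is the first choice. These samples come from mice, so there is no reason to switch.

1. Run both bleeds across the whole dilution series, because the earlier bleed shows any activity that predates vaccination.
2. Subtract the cells-only background from all readings, since it does not represent infection.
3. Divide each corrected reading by the corrected no-serum mean for the same virus and multiply by 100. This puts stocks of different brightness on one scale.
4. Make the routine check that VSV-G lies near 100%, within no-serum scatter and without a trend. This guards against toxic or generally inhibitory samples.
5. Fit the target curve and report the reciprocal dilution giving 50% infectivity, so that animals can be compared.
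6. Call the response specific when VSV-G is flat and pre-immune serum spares the target, because the inhibition then depends on both the envelope and vaccination.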